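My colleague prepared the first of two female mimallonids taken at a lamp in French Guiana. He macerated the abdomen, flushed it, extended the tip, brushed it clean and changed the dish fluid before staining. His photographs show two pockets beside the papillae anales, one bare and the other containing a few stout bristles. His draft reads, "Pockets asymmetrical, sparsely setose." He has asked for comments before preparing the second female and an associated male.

The draft may describe what the preparation left behind. Such pockets can hold loose setae, apparently deposited by a male, and extension can dislodge the majority even without flushing. With no earlier photograph, their original fullness cannot be recovered.

The essential change is to image the second female from above and below after maceration, while her tip is still withdrawn and uncleaned. He should note the contents of each pocket, extend her gradually under the microscope, keep the material from each side in its own vial, and retake the views before staining. This kind of loss is poorly documented, and comparing those images will show whether it happened here.

Before that, he should photograph any deciduous setae at the male's valve bases, using separate equipment. A match with the recovered bristles in size and shape, together with a mismatch to her own, would suggest transfer.

For the first female, he should look for sockets before writing "setose" and inspect both pocket walls before writing "asymmetrical." Her nearly empty pockets do not show that she was unmated.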